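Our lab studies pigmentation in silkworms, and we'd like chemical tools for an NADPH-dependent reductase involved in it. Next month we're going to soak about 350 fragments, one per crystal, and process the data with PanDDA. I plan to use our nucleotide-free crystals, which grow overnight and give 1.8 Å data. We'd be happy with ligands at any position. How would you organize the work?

PanDDA finds ligands by comparing each map with a background built from many similar crystals, so protein density that varies between crystals can also register as an event. Loops around a vacant cofactor site can be disordered enough to swamp a screen despite good diffraction. I can't tell from your description whether that applies to this reductase, so put a small comparison first.

Collect a few datasets from your current crystals and a few from crystals grown with NADPH or NADP+. Refine them, then compare the density and B-factors of the loops lining the nucleotide site.

Should those loops look ordered and alike in all the apo structures, proceed to an apo pilot. Should they be poorly defined in both forms, look for another construct or crystal form. Should the cofactor order them, use co-crystals, accepting the loss of one pocket in return for hits you can recognize elsewhere. If there is no time to compare before next month, put the cofactor in the crystallization drops and screen that form.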